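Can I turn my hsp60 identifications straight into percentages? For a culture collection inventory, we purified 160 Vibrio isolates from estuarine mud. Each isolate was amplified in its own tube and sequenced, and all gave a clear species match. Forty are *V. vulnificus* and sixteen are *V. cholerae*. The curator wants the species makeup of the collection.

Yes. The collection is 25% *V. vulnificus* and 10% *V. cholerae*, obtained by dividing each count by 160.

These two species tend to be overrepresented when mixed community DNA is amplified and hsp60 read shares are taken as cell shares. Their having a copy on each chromosome may contribute, as may primer affinity. You, however, identified every isolate in a separate reaction. Each counts once no matter how strongly it amplified, and none failed. No efficiency correction is needed, so send the curator the ordinary percentages.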